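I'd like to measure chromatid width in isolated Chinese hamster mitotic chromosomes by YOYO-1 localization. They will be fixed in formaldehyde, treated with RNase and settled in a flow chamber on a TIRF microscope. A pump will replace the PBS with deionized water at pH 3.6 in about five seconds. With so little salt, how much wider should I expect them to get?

**Best answer:** Your prediction follows one property of the new liquid, while a second changes sharply at the same moment. In that situation a familiar rule can get even the direction wrong, and fixation is no promise that nothing will move.

You are removing salt, but also adding acid. Whole formaldehyde-fixed human nuclei treated this way shrink, losing about 40% of their volume in ten minutes. That behaviour has no established explanation, so I can't transfer the number to isolated chromosomes. Still, I'd suspect narrowing, and if you allowed for swelling you would then underestimate the width twice over.

For nuclei, taking hours to reach a similar pH greatly reduces distortion and gives better blinking data. Fill the chamber with fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, stop the pump and seal it. Wait three to five hours, checking pH in a second chamber. Using a separate acid-tolerant label, measure the same chromosomes before and after both procedures. If the slow one preserves them, their widths should stay close to the PBS values.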